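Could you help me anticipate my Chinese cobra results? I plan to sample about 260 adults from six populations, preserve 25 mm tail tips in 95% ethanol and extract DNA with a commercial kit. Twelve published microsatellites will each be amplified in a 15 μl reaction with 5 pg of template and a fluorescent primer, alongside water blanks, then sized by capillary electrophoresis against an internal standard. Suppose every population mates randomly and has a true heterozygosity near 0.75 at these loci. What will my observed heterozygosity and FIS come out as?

I'll follow one allele from the snake to the tube. In a tail tip placed promptly in ample 95% ethanol, it is dehydrated and protected from nucleases, so I'd expect it to survive storage and extraction well enough for a short amplicon. Its trouble comes at the transfer into the PCR, when it has to be in the droplet I pipette.

A cobra's diploid genome weighs roughly 3 to 4 pg, so 5 pg is about one and a half cells' worth. Each allele of a heterozygote is represented by around 1.4 copies on average, drawn at random from the extract. By Poisson sampling, it has roughly a 25% chance of being absent. If it gets in, it is copied and gives a peak. If only its partner does, the snake looks homozygous, and extra cycles cannot help.

For true heterozygotes, that means both alleles arrive in about 56% of reactions, only one in about 38%, and neither in about 6%. Among reactions yielding a genotype, only about 60% of heterozygotes are recognized. This is optimistic, since some molecules will be broken, stick to plastic or miss the early cycles. Dropout is roughly even across alleles, so allele frequencies and expected heterozygosity stay about right. Water blanks and the size standard will look fine throughout.

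I therefore expect observed heterozygosity of roughly 0.45 or lower, against an expected value near 0.75, giving FIS of roughly +0.4 or higher, with weak peaks and some failed reactions. The deficit will appear across loci and populations, mimicking inbreeding despite random mating. I'd check whether 5 pg was meant to be 5 ng and use about 5 to 20 ng per reaction, which tail tips should easily supply. Then I'd expect observed heterozygosity near 0.75 and FIS near zero.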